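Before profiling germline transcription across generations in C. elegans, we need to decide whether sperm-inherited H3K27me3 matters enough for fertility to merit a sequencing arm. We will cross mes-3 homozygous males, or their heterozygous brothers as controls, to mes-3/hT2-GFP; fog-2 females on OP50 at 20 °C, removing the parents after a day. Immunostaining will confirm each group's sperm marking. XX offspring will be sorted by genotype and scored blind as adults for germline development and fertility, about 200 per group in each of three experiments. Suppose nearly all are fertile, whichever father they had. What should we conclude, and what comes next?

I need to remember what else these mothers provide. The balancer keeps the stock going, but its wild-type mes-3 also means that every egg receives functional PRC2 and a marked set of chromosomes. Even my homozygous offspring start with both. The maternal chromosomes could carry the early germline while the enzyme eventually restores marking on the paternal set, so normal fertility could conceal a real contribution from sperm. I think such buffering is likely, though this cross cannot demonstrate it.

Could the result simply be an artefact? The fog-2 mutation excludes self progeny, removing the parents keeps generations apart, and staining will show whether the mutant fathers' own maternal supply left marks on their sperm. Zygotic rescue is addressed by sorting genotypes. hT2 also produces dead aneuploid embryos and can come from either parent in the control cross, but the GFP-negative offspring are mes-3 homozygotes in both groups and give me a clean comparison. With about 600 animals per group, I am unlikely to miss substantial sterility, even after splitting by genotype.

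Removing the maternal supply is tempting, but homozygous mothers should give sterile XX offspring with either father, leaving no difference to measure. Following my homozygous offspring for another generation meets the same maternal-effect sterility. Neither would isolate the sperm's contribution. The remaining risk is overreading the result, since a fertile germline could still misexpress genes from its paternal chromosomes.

I could also overread how general it is. If the mother buffers the defect, would a different mother give the same answer? We chose fog-2 only to prevent selfing, yet it is part of the genotype that makes every egg.

Logic cannot tell me which background matters. It has been observed experimentally that unmarked sperm tend to give mostly sterile offspring when mes-3 heterozygous mothers are feminized with temperature-sensitive fem-2. The mechanism is unknown and the evidence that fem-2 is required is thin, but fog-2 is an unvalidated substitute.

I will conclude only that offspring of fog-2 mothers stay fertile at 20 °C. Next I will shift mes-3/hT2-GFP; fem-2(b245ts) L4s to 24 °C, confirm that their GFP-positive daughters make no self-progeny, and mate those daughters to both kinds of father. Offspring will develop at 15 °C beside a fog-2 cross. Excess sterility from unmarked sperm would justify the sequencing arm in that background.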